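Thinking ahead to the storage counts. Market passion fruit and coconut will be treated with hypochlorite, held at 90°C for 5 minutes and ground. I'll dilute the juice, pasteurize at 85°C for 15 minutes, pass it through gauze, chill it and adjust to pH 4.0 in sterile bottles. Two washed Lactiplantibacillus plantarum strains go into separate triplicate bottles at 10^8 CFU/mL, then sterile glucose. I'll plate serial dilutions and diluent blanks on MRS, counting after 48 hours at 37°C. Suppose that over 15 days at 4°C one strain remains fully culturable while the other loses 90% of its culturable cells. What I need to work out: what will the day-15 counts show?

The day-15 counts should be about 10^8 CFU/mL for the stable strain and 10^7 CFU/mL for the other, a one-log difference. Plating 0.1 mL of the 10^-5 and 10^-4 dilutions, respectively, should give roughly 100 colonies each.

Could native lactic acid bacteria pad those counts? They would grow on MRS, but they would need to reach roughly 10^6 CFU/mL to add even 10% to the lower figure. They form no spores, and 85°C for 15 minutes will kill them. Any few picked up from the gauze afterwards would grow far too slowly at 4°C and pH 4.0 to approach that level. I can read the counts as survival of the added strains.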